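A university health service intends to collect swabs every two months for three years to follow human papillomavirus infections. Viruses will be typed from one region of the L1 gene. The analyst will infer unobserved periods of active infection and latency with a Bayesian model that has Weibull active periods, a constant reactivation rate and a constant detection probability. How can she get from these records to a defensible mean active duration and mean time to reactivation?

The usual approach is to quote posterior means and credible intervals, but those do not show whether the fitting procedure tends to miss the truth. The way the records arise suggests a better test.

Let q be the chance that a swab detects an active infection. For one viral type, an infection active across three visits gives positive, negative, positive with probability q²(1 − q). An infection that goes latent before the middle visit and reactivates afterwards gives that same record with probability q². The model must weigh these histories using the duration and reactivation rate that it is also trying to estimate.

A similar task arises in relapsing malaria. In simulated Plasmodium vivax cohorts typed at one locus, a hidden-history model with constant relapse rate and detectability consistently underestimates blood-stage duration, and time to relapse comes out short too. It is not established that papillomavirus models share this fault. If hers does, active infections will seem to end, and to return, too soon. She therefore needs data whose true values she knows.

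1. Fit the real records to obtain mean duration d and Weibull shape k.

2. Choose true means m = d and m ≈ 3d. The second is essential, because it asks whether much longer infections would be mistaken for brief ones.

3. A Weibull mean equals its scale times Γ(1 + 1/k), so draw durations with scale m/Γ(1 + 1/k). Generate a few cohorts at each mean, using the service's swab schedule, q and the other fitted rates.

4. Refit under the original priors. For both duration and time to reactivation, calculate R = estimate/true value.

If R stays near one in both scenarios, she should report estimates and intervals normally. If it strays far to both sides, she should describe that quantity as poorly identified and offer no bound. If it falls consistently below one, she should leave her estimate unscaled and present it as a probable lower bound.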